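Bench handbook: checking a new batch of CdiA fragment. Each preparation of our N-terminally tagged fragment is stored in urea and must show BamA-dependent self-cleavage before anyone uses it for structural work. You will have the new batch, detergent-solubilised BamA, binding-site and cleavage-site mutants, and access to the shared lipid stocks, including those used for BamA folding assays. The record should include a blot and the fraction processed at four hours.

1. Take DMPC, the most effective of the saturated C10–C14 PCs that permit cleavage. Leave the folding group's E. coli polar extract, which would make a good batch look dead. CdiA apparently inserts itself after docking, so lipids suited to BamA catalysis need not serve.
2. Add 40 µl of sonicated 20 mg/ml DMPC to 200 µl of 10 µM BamA in Tris-buffered saline (pH 8, 0.03% dodecyl maltoside). Include a protein-free tube to measure background.
3. Ice for five minutes, dilute with 8 ml of detergent-free buffer, and chill for 30 minutes so that proteoliposomes form.
4. Collect them at 250,000 × g for two hours. Resuspend in 200 µl and sonicate until translucent.
5. React 2.5 µM BamA with 1 µM freshly diluted fragment for four hours. Keep to 25 °C, because DMPC changes phase near 24 °C.
6. Record cleaved signal over total signal. Look for mostly cleaved protein with BamA. About a tenth without it is normal and does not justify changing lipid.
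7. Confirm specificity: the binding mutant should sit near background, and the cleavage-site mutant should remain whole.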